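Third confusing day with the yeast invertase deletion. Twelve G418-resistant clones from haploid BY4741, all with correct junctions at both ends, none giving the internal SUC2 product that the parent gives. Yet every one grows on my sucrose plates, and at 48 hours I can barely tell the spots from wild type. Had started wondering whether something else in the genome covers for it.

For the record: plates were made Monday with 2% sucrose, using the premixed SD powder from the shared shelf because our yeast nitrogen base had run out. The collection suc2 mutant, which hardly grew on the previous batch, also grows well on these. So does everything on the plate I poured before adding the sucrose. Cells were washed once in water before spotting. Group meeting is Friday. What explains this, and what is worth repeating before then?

My best bet is that the premixed SD powder already contains glucose, normally 2% when made up. That explains why the collection suc2 mutant now grows, and why everything grows on the plate with no added sucrose. With both junctions correct and the internal product gone, the deletions look sound, and I don't need another gene to cover for SUC2.

Only the growth test is worth repeating:

- I'll check the jar for dextrose or glucose today, then borrow plain yeast nitrogen base without amino acids.
- New plates get 6.7 g/L of the version with ammonium sulfate, 2% agar, and histidine, leucine, methionine and uracil. I'll split the batch into no sugar, 2% glucose and 2% sucrose, adding filter-sterilized sucrose after autoclaving to avoid hydrolysis.
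- I'll spot washed tenfold dilutions from OD600 1 of the parent, the collection mutant and three clones, keeping the parent well away because its invertase can feed neighbors.

After 48 hours at 30°C, the clones should match the collection mutant, with almost nothing on the sugar-free plate. If background on sucrose blurs the difference, 2% raffinose is the fallback. Spotting by Wednesday gives me pictures for Friday. Otherwise, I'll show the PCRs and the plate without sucrose.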